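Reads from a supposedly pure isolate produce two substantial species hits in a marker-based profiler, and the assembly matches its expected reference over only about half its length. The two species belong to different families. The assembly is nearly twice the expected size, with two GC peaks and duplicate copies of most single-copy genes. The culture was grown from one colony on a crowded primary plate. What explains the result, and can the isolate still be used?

The culture almost certainly contains two organisms. A doubled assembly size, two GC peaks and duplicated single-copy genes indicate two genomes, most likely because the colony picked from the crowded plate included a neighbour. It can be used once purified:

- Streak the stock to well-separated colonies, incubating long enough for slow growers to appear.
- Pick each colony type, or 8 to 12 colonies if they look alike, and identify them by MALDI-TOF or 16S sequencing.
- Take the target through two or three single-colony passages, then make a new stock and sequence from that same culture.
- Confirm one species, the expected genome size and CheckM2 contamination below 5%.

If only the target grows, contamination may have entered during extraction or library preparation, and fresh DNA should resolve it. If the two persist together, try selective medium or dilution to extinction, bearing in mind that one may depend on the other for growth.

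Binning the existing contigs by composition and coverage can provide provisional genomes, but these should be labelled as bins from a mixed culture. Keep the original stock until the target is recovered.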